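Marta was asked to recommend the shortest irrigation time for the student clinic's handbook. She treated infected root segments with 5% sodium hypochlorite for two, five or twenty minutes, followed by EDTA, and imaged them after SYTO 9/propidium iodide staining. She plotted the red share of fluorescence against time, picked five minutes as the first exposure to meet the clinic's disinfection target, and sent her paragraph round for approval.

Five minutes may be too short. Hypochlorite, particularly with EDTA, damages dentin so that it can stain red even when sterile. The color weakens away from the canal, resembling killing and inflating the red share. Evidence for this is limited, so Marta should check her own material. She should prepare roots without hypochlorite, give uninfected ones each complete timed regimen, and image matching depths and root levels with unchanged settings. Her scoring should count only bacteria within tubules and find almost no killing in those roots. Failing that, culture should decide the handbook's time.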